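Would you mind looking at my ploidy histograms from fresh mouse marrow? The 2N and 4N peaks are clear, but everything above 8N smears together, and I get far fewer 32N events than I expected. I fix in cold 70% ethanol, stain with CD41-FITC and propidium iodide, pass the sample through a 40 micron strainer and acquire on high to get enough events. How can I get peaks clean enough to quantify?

From your description, I would first blame the high flow rate, which broadens DNA peaks, and the strainer, which can remove the largest megakaryocytes. I would make these changes, in order:

1. Acquire on low for longer, aiming for at least 2,000 megakaryocytes. Flick the tube regularly, because large cells settle.
2. Use a 100 micron strainer, wide-bore tips and spins around 200 g to preserve 32N cells.
3. Add RNase A if you don't already, since PI also binds their abundant RNA. Use 100 micrograms/ml with 50 micrograms/ml PI for at least 30 minutes, at about a million cells/ml.
4. Display PI on a log scale with 64N on scale, and check FITC compensation. Keep scatter and doublet gates generous, because standard ones exclude large megakaryocytes.
5. Add ethanol dropwise while mixing gently, as clumps fill the gaps between peaks.

For a quick diagnosis, run one tube on high and low, then compare the two strainers on a split sample. Expect 16N to be the main polyploid peak, with 32N considerably smaller.

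If the smear persists, skip ethanol, which can also weaken CD41 staining. Label fresh cells for CD41, fix in 0.5% PFA, then stain with PI and RNase in 0.05% Triton X-100.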